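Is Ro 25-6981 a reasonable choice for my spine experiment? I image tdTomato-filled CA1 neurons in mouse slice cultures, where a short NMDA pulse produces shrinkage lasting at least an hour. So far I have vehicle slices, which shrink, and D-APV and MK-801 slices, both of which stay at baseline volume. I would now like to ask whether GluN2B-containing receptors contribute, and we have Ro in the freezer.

Yes, go ahead with it. Ro 25-6981 misleads when shrinkage is driven by agonist binding without ion flow. In those preparations, spines keep shrinking with the pore blocked, and an allosteric drug can cut the current while leaving the structural signal untouched. A glutamate-site competitor such as conantokin-G is then needed.

Your MK-801 slices stay at baseline, however. MK-801 blocks the pore while allowing agonist to bind, so your shrinkage evidently needs ion flow, which is exactly what Ro reduces.

Preincubate at your usual GluN2B-selective concentration, keep the drug in the bath, and interleave vehicle slices. Divide each spine's background-subtracted, brightness-corrected fluorescence by its baseline mean. Then compare groups 50–60 minutes after NMDA, counting donor animals as replicates.

Less shrinkage with Ro would support a contribution from GluN2B-containing receptors. If nothing changes, make the ordinary check that your stock reduces NMDA receptor responses, and remember that the current remaining after partial inhibition may be enough to shrink spines.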